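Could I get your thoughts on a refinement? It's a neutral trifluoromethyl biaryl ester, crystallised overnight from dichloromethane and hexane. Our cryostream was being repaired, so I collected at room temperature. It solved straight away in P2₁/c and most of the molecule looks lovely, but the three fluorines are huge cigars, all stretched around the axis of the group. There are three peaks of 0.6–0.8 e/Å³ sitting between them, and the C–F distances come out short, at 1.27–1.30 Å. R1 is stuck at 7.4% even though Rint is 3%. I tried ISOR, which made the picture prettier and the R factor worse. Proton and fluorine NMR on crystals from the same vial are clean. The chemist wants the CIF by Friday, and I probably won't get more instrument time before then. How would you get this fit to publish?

This is rotational disorder of the CF₃ group, and your existing data should be enough. The three peaks mark a second orientation, while libration makes the bonds look short. ISOR made things worse because it suppressed a real spread of density.

Remove ISOR and make the fluorines isotropic. Put the original three in PART 1 with occupancy 21, assign the three peaks as fluorines in PART 2 with occupancy -21, and close with PART 0. Add a second FVAR value of about 0.7. Use separate SADI instructions for the six C–F bonds (0.02 Å), the F···F distances within each orientation (0.04 Å), and the distances from the neighbouring carbon to each fluorine (0.04 Å). Once that settles, go anisotropic with RIGU and SIMU, then update the weights. If the minor component is unstable, use EADP on pairs of opposite fluorines.

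R1 should drop appreciably, with residual peaks ideally below about 0.3 e/Å³. If a ring of density remains, add a third orientation, using SUMP to make the occupancies total one. Fairly large ellipsoids and slightly short bonds are normal at room temperature, so don't force them to look like a 100 K structure.

If the map cleans up but R1 stays high, look at the statistics by resolution and trim only shells that are essentially noise. If the worst reflections consistently have Fo much greater than Fc, check for twinning with TwinRotMat in PLATON.

For Friday, run checkCIF, embed the res and hkl files, and make sure the CIF gives the true temperature, since the software may have written your usual cryostream setting. Describe the disorder, refined occupancies and restraints in the refinement details, and tell the chemist not to interpret the C–F distances. Referees see this disorder routinely.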